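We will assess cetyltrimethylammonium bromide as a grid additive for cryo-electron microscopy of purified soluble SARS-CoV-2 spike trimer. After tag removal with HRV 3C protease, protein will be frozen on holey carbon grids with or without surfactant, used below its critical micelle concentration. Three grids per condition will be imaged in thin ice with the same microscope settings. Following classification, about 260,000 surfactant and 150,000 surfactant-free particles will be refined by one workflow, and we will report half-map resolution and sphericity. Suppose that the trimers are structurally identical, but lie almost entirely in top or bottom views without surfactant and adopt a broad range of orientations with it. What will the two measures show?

Let's draw Fourier space, where each particle supplies one central slice perpendicular to its viewing direction. Top and bottom views supply essentially the same slice, and the trimer's threefold symmetry only rotates it within its own plane. Without surfactant, we therefore sample a thin band very well and leave the direction along the spike's long axis nearly empty. With broad orientations, we fill the volume.

Could the larger particle count explain an improvement by itself? We have about 1.7 times as many particles, which gives roughly 1.3 times the amplitude signal-to-noise ratio. For a typical B-factor of 100 to 150 Å² and a map near 3.5 Å, that buys roughly 0.2 Å. It could account for a small resolution difference, but it would barely change sphericity, because more top views cannot fill the missing directions. With orientations this different, coverage should dominate.

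We should also ask whether half-map resolution will show the full damage. It averages agreement over shells, so strong in-plane signal and errors shared by both halves can give a respectable number for a badly smeared map. That may narrow the reported gap, but it is unlikely to reverse it when the surfactant set has both better coverage and more particles. Sphericity measures the directional imbalance directly.

We should expect the surfactant map to have a better half-map resolution and clearly higher sphericity, approaching one. The surfactant-free map should have low sphericity and be stretched along the threefold axis, probably looking worse than its nominal resolution suggests. The difference reflects mainly better angular sampling of the same structure. Refining a random 150,000 surfactant particles would isolate the small contribution from numbers, and should leave the conclusion intact.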